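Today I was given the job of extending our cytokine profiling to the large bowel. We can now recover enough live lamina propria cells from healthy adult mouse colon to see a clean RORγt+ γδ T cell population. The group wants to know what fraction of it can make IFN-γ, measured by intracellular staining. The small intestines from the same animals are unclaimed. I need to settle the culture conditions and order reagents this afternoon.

My default would be PMA/ionomycin, perhaps after IL-12, but both choices undercount the corresponding cells in the small intestine. Without priming, those cells give almost no IFN-γ. With IL-12, the single producers appear, but many IL-17A/IFN-γ double producers stay hidden. IL-23 reveals more of them, plausibly because the cells hold on to their IL-23 receptor as they acquire Tbet.

So I am ordering IL-23. I cannot assume the colon behaves the same way, and even in the small intestine its lead over IL-12 rests on little data. I will claim the spare tissue as a reference and treat both sites identically.

1. I will divide each digest into four wells of complete medium at 37°C. One gets mouse IL-23 at 40 ng/mL, one gets IL-12 at 20 ng/mL, and two get no cytokine. All concentrations are final.
2. I will incubate for 3 hours with no transport inhibitor present.
3. Both primed wells and one unprimed well then get 50 ng/mL PMA and 750 ng/mL ionomycin. All four get monensin as GolgiStop at 1 µL/mL, followed by 3.5 hours of incubation.
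4. I will wash with cold PBS, apply viability and surface stains, then fix, permeabilize and stain IFN-γ, IL-17A, RORγt and Tbet.
5. I will sum the IFN-γ+IL-17A+ and IFN-γ+IL-17A− cells, express them as a percentage of live RORγt+ γδ T cells, and subtract the monensin-only value. The report will give both subsets by tissue and stimulus.

Clear double producers in the IL-23-primed small intestinal well will tell me the priming worked, which IL-17A alone cannot. If both tissues are negative, I will test the cytokine stock. If only the colon is negative, I will look at its Tbet staining, since the response depends on Tbet, and limit my conclusion to the conditions tested.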